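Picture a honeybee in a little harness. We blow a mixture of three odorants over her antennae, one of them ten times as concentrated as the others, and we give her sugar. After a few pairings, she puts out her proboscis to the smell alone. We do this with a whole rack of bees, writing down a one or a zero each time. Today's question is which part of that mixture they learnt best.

Most of you would offer each odorant just as it was in training. But think of an exam so easy that everybody passes. It cannot tell you who studied. A strong odour seems to work that way, because even a poor memory earns a one. Equal concentrations won't help if they are all strong. You have to make the exam harder, and you do that by going about ten times below the weakest training concentration.

So start with your bottles. If you train at 1:10 and 1:100, prepare every odorant at both of those and at 1:1000, where you should look for the separation.

Next, make sure the exam is fair. Can a different set of bees learn and tell apart these odorants at 1:1000? Then rehearse with your own solvent and apparatus, because the evidence behind that number is slim. If everything still passes, dilute further. If everything fails, come partway back.

Now train thirty or more bees per mixture, with three rewarded trials ten minutes apart and one more the morning after. Offer the odorants without sugar, faintest first, in random order at each strength. Between tests, keep the memory alive with a rewarded mixture trial, feeding for half a second to a second so nobody fills up. Keep the bees that go on answering the mixture, and say how many you dropped. Notice that later tests follow more practice. If that matters, give each dilution its own bees.

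Then let each odorant be the strong one, and run equal ratios too. If concentration is responsible, the winner should change with the recipe.

Finally, use Cochran's Q and compare each test with the mixture by McNemar's test, dividing 0.05 by the number of comparisons. Show me the proportions, since "not significant" doesn't mean "equally learnt", and don't carry your ranking over to another mixture.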